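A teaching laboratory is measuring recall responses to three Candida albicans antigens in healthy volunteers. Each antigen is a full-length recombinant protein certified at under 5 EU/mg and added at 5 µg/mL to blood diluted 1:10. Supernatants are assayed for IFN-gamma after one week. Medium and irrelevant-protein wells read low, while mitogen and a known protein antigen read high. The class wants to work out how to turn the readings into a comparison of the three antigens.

Subtract each volunteer's medium value and compare the antigens directly. This follows from how the signal forms: the reading is background plus IFN-gamma from responding cells, whose expansion requires persistent antigen. Short peptides probably degrade too early in whole blood, making recognized antigens look negative and requiring a switch to protein. These wells already contain intact proteins, so the usual equation holds: response = antigen well − medium well. Evidence for the peptide effect is limited and inconsistent across laboratories, so check it with a known antigen in both formats before ever substituting peptides.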